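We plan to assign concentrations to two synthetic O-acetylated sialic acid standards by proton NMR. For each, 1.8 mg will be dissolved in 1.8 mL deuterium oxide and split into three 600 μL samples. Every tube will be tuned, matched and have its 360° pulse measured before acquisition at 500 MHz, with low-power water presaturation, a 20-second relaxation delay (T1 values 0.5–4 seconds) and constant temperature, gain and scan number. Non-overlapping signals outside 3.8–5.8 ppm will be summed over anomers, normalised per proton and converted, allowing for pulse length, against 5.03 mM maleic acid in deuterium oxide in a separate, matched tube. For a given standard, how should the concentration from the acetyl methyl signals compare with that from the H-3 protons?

In a fully relaxed proton spectrum, each signal's area is proportional to the concentration of protons producing it, whatever their chemical environment. Each acetyl methyl contributes three protons and the H-3 pair contributes two, so after summing anomers and dividing by the number of protons integrated, both count the same molecules. The 20-second delay is five times the longest T1, giving over 99% recovery for every signal.

Having the reference in a separate tube could change the response per proton, but matched tubes, the same solvent, individual tuning and the pulse-length correction account for that. Any remaining calibration error multiplies the methyl and H-3 results equally and cancels in their ratio. Presaturation could matter if it attenuated one signal more than the other. However, both lie at roughly 1.6–2.8 ppm, about 1,000 Hz or more from water, and maleic acid, near 6.3 ppm, is roughly 800 Hz away. A low-power field of a few tens of hertz will have a negligible effect at those offsets, and none of these protons exchanges appreciably with water under ordinary conditions.

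The acetyl methyl and H-3 concentrations should therefore agree within integration error, roughly a few percent. The H-3 values will probably scatter slightly more because their intensity is spread across multiplets, whereas the methyl signals are tall singlets. For a mono-O-acetylated N-acetylneuraminic acid of about 351 g/mol, both should be near 2.8 mM, or somewhat lower if the weighed solid includes water or salt.

For each tube, we will calculate both concentrations and their ratio, expecting a value close to 1.00. We will then average the signal estimates within each tube and assign each standard the mean of its three tubes, reporting their standard deviation as the repeatability of the measurement.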